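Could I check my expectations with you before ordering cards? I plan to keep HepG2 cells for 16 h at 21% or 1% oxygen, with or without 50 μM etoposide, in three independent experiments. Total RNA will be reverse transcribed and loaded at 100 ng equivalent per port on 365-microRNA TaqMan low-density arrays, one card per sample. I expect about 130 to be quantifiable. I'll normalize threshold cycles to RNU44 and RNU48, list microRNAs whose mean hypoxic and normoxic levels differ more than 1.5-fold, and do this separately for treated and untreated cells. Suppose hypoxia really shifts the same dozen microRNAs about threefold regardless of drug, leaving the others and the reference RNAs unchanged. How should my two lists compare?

Both lists should contain nearly all of your dozen, but expect each to carry its own false hits, possibly as many as the real ones.

Threefold is about 1.6 cycles, comfortably above your cutoff of 0.6. But can noise clear that cutoff too? With one card per sample, I'd guess at a standard deviation of roughly 0.3–0.5 cycles between replicates, and worse for scarce microRNAs. A difference between two means of three then has a standard error of about 0.25–0.4 cycles. That would put roughly 2–15% of your 118 unchanged microRNAs over the line, or about 2 to 18 per list. Stable reference RNAs won't remove that well-to-well scatter.

Those extras will mostly differ between lists, so it would look as though etoposide changes the hypoxic response when it doesn't. I'd analyse all twelve cards together, using a moderated test with false discovery rate control, and test the oxygen-by-drug interaction directly. Then confirm candidates with individual assays on fresh samples, especially any that appear drug-specific.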